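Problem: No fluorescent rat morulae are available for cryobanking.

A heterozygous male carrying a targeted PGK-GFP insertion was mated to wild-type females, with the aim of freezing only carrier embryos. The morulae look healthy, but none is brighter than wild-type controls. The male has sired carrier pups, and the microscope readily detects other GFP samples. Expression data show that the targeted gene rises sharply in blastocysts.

Most people first lengthen the exposure, reasoning that PGK is always active. However, an inserted PGK reporter can stay weak until its host gene is strongly transcribed. In mice, that means around the 8-cell stage at Pou5f1 but the blastocyst stage at Sox2. The evidence covers only those two mouse loci, so test the prediction in your rats.

1. Take the rat gene's own strong zygotic rise as the provisional onset, disregarding maternal RNA. Here that points to blastocysts.
2. Predict the fluorescent fraction as p = t × d, where t is transmission probability and d is the share of carriers detectable. With t = 0.5, expect almost none before onset and about half afterwards.
3. Culture some embryos singly beside noncarriers, image them through blastocyst expansion, and genotype them to measure d.
4. Select embryos for banking at the first stage giving clean separation, checking that about half are positive.

Keep the dark morulae, since about half are probably carriers. If you must freeze at that stage, bank them unsorted.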